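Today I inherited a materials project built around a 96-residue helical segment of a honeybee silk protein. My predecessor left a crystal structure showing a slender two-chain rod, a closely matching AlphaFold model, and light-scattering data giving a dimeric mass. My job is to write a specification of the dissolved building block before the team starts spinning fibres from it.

I have no solution dimensions yet. Paired hairpins would weigh the same, and with packings so close in energy, crystal and prediction could both be misleading. That may be rare, but I can check by size-exclusion-coupled small-angle X-ray scattering.

I will take length from where P(r) ends, and calculate cross-sectional radius as Rc = √(−2 × slope) from ln[qI(q)] against q², staying below qRc ≈ 1.3. About 145 Å and 8–9 Å would support the rod. Half that length and 10–14 Å would suggest a folded-back four-helix dimer. Until then, my specification will say that the shape is unverified.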